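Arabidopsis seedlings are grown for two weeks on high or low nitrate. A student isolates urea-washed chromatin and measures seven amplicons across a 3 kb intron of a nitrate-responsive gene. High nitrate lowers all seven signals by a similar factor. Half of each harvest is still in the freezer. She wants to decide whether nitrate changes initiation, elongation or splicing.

**Must initiation have fallen?**

No. Retained, slowly degraded lariats can offset the nascent gradient, hiding faster splicing, although probably not in typical long mammalian introns.

**What should she add?**

She should tile total RNA and fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd]. F, v, ks and kd are the initiation, elongation, processing and lariat degradation rates, x is position, and L is length. Retention, f, is fitted for chromatin and equals 1 for total RNA.

**Does a total RNA ratio rising toward the 3' end mean faster splicing?**

It can if the calibrated control profile also rises. A declining control implies kd exceeds v, pointing to slower splicing.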